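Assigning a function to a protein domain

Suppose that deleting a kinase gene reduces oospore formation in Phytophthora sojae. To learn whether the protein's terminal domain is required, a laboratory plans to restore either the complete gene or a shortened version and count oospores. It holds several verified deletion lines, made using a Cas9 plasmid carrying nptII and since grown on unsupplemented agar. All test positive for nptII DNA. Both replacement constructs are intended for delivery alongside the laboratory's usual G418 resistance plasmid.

The comparison is meaningful only if both sets of lines are real transformants that express their constructs. The first requirement depends chiefly on the recipient. Rejecting every line containing nptII wastes usable material, because fresh nptII works beside a fully silent copy. Accepting a mostly sensitive line is also a mistake, because residual expression lets many untransformed colonies through.

First confirm that nptII did not itself replace the kinase gene. If it did, use another selection, such as oxathiapiprolin. Otherwise proceed as follows.

1. Passage several mutants without G418. Begin soon after isolation, when resistance is most readily lost.
2. Challenge them with 50 μg/ml G418, including wild type and a resistant line. Even feeble growth disqualifies a candidate.
3. Require undetectable nptII transcript by RT-PCR. Actin verifies the cDNA, and the resistant line verifies nptII detection.
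4. Regenerate protoplasts that have received no plasmid. They must grow well without drug and form no colonies on G418. If colonies arise, change lines or passage further and retest. Change the selection if background persists.
5. Introduce each construct with fresh nptII plasmid and select at 50 μg/ml, repeating the no-plasmid control. Both constructs need synonymous changes in the original guide sites, since Cas9 and its guide may remain.
6. Provided the control is clean, purify colonies through single zoospores and genotype them. Only some will have the intended replacement.
7. Compare kinase transcript with wild type at the stage when it is normally expressed. A silent shortened construct would falsely suggest that the domain is essential.

Use a first batch to size the screen. For each construct, divide the number of lines wanted by the product of the fraction correctly edited and the fraction of those expressing.

The supporting evidence is confined to very few recipients of one strain and does not establish wild-type transformation efficiency. Each new recipient therefore needs its own validation.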